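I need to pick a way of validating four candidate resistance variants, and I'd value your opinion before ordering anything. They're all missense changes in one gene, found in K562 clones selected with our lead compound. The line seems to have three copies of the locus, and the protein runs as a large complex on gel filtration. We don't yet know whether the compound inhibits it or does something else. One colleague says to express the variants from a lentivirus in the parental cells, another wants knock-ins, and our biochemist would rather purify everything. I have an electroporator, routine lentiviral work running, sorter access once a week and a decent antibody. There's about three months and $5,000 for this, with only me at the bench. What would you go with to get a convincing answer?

I'd go with knock-ins. They test each variant at native expression, whatever the mechanism. Lentiviral expression over three wild-type copies could miss recessive variants or distort subunit ratios in the complex, and purification is premature without knowing what to assay.

- In weeks 1 and 2, amplicon-sequence the resistant clones to establish how many copies are mutant and whether the others are disrupted. That is the genotype to recreate.

- In weeks 3 and 4, electroporate Cas9 RNP with roughly 100 to 120 nt single-stranded donors, cutting within 10 bases of each change. Include silent guide-blocking changes and a silent-only control. Start with about 100 pmol each of RNP and donor per 200,000 cells.

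- In weeks 5 to 8, treat part of each pool with compound or vehicle and sequence. Variant enrichment gives an early answer. Sort single cells from the untreated pool, so you don't select spontaneous resistance.

- In weeks 9 to 12, run dose responses and blots on two or three clones per variant, genotyping every allele because indels can mimic homozygosity.

Expect roughly $3,000 to $4,000. If editing stalls, express guide-resistant variants or wild type at near-native levels by lentivirus, then knock out the endogenous gene. Include a plain knockout now, too: resistance would suggest that the compound needs the protein rather than simply inhibiting it. If it activates the complex, one mutant copy might give resistance by trapping wild-type subunits in inactive assemblies, so test clones with a single edited allele as well.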